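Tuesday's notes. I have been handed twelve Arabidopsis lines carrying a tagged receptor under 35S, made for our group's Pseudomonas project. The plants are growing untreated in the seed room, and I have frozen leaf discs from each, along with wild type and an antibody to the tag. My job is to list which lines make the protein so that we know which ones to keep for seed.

I'll blot the discs I already have, with wild type as the negative control and a loading stain, and keep lines showing a band of the expected size.

Would I need infected samples? Those matter when a conclusion depends on expression during infection, since Pseudomonas can shift 35S output either way. Labs differ on that, so anyone making such a claim should check their own infected leaves. My list only identifies expressing lines among untreated plants, and a baseline blot answers that. I'll run the gel this afternoon.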